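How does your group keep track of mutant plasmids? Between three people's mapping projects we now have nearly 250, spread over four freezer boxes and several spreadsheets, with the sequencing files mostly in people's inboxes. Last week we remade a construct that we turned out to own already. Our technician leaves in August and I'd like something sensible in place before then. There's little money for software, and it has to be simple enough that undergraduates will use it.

I'd use one shared Google Sheet and one numbered collection.

1. Give every plasmid a permanent number, written on the cap and side, and store tubes in that order.
2. Record number, gene, mutation, reference isoform, vector, tag, resistance, maker, box position and verification status. Use dropdowns and one mutation format so searches work.
3. Link each row to a shared folder holding its map and sequencing.
4. Keep backup glycerol stocks in another freezer.
5. Have everyone search before ordering primers and register tubes before freezing them.

Ask your technician to lead the merge now, starting with their own constructs and inbox, and name a successor. Resequence doubtful plasmids only when needed. Before August, check that an undergraduate can find five constructs unaided.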